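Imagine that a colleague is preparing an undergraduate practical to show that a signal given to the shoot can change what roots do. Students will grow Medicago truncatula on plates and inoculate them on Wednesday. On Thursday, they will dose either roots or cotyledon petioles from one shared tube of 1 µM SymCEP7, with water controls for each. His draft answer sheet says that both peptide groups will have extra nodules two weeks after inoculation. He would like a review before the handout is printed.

The shared tube is the main fault. In this system, 1 µM SymCEP7 promotes nodulation through the roots but suppresses it through the petioles, so the handout cannot be expected to deliver its own answer. Petioles need 10 pM to 10 nM. A compromise of 100 nM has no detectable effect on them, and giving everyone 10 nM would lose the root response. The class needs two clearly labeled tubes.

Thursday is also the wrong day. He should expect no boost from shoot dosing that starts a day late, and should allow roots about 48 hours before inoculation. Those timings have had little testing, so he could compare start days in a rehearsal if the timetable is tight.

The handout should give these steps.

1. Pour 50 ml of nitrogen-free Fåhraeus agar into each 150 mm plate, set at a 15° slope. Grow the seedlings at 23°C with 16-hour days, with no shoots touching the agar.
2. Assign about 24 plants across the class to each of four groups, covering peptide and water on roots and on petioles.
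3. Using SymCEP7 that is over 95% pure, prepare 1 µM in sterile water for roots. Dilute some a hundredfold to 10 nM for shoots, and filter sterilize both.
4. On Monday, give the root groups 500 µl of 1 µM peptide or water.
5. On Wednesday, when the seedlings are four days old, give the petiole groups 10 µl of 10 nM peptide or water. In the same session, inoculate the roots of all groups with 500 µl of Sinorhizobium meliloti Sm1022 at an OD600 of 0.01.
6. Arrange a rota to top the droplets up to 10 µl daily for five days, including the weekend.
7. Count nodules 14 days after inoculation, and compare each peptide group with its own control.

With these changes he can keep his predicted answer, and have students explain extra nodules on the petiole-treated plants as evidence of shoot-to-root signaling.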